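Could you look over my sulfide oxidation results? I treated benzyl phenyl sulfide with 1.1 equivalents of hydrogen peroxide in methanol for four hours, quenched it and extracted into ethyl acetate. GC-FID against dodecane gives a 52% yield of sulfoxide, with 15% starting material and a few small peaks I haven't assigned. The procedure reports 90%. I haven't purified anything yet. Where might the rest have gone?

Much of the missing 33% may still be in your extract as sulfoxide. I'd consider these causes in order:

1. The sulfoxide is decomposing in the GC inlet. Benzyl sulfoxides are thermally fragile, and the small peaks could be benzaldehyde, bibenzyl or diphenyl disulfide. Even some sulfide can form there. Try a clean deactivated liner at about 200 °C, or switch to HPLC-UV.
2. The response factor is off. If you haven't calibrated against dodecane with pure sulfoxide, do that before trusting the yield.
3. Product was lost during workup. Methanol carries sulfoxide into the aqueous layer, so add salt and re-extract with dichloromethane. Next time, remove the methanol after quenching and confirming a negative peroxide test.
4. Some was overoxidised to sulfone, although 1.1 equivalents is unlikely to explain the whole gap. Slower, cooled addition limits this.

The quickest check is proton NMR on an evaporated, measured aliquot with weighed 1,3,5-trimethoxybenzene and a 30 second relaxation delay. In CDCl3, the sulfoxide's benzylic protons give two doublets around 4.0–4.1 ppm, the sulfide a singlet near 4.1 (watch for overlap), and the sulfone a singlet near 4.3.

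If NMR shows a good yield, go ahead and purify. If the 15% sulfide is real, titrate your peroxide and run longer, following by TLC.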